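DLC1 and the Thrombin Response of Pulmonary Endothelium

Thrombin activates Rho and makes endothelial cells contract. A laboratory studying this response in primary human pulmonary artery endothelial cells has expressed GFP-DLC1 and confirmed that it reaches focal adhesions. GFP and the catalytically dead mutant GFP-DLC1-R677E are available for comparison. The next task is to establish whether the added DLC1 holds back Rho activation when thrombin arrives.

Most investigators would begin by lysing the cells and pulling down RhoA-GTP. They could easily find normal activation and dismiss DLC1. In primary endothelium, however, this GAP can nearly eliminate the response at the basal membrane without diminishing the cellular total. The decisive choice is therefore where to measure.

The sensor dT-2xrGBD consists of dimeric Tomato joined to two rhotekin domains, and it gathers wherever endogenous Rho is active. Its brightness does not change, so it is read by total internal reflection fluorescence (TIRF) microscopy, which illuminates only a thin layer next to the glass.

1. Introduce the sensor with each of the three constructs, at the lowest level that responds clearly in controls. GFP remains necessary because R677E may interfere with endogenous DLC1.
2. Grow all groups to the same density on fibronectin-coated coverslips.
3. Engage focus lock and leave the TIRF angle unchanged. At 10-second intervals, collect a 3-minute baseline, add thrombin, and continue for 12 minutes.
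4. Outline each footprint and subtract background from its mean intensity to obtain F(t). Plot F(t)/F0, where F0 is that cell's baseline mean.
5. Check for contraction and detachment artifacts by following the outline, adding vehicle alone, and imaging an inert membrane marker.
6. Compare groups at a predetermined point near 2 minutes, over at least three independent experiments.
7. Assay sister cultures for both RhoA-GTP and total RhoA.

Expect control signals to climb by roughly half, although this estimate is weakly supported and should be checked in a pilot before fixing sample size. Local inhibition appears as a flattened wild-type curve, with both controls rising and bulk activation preserved.

The ratio says nothing about resting activity, which needs indirect evidence such as stress fibers or traction forces. The sensor also cannot separate Rho isoforms. Nor does a flat curve prove action at adhesions, because the isolated cytoplasmic GAP domain flattens it too.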